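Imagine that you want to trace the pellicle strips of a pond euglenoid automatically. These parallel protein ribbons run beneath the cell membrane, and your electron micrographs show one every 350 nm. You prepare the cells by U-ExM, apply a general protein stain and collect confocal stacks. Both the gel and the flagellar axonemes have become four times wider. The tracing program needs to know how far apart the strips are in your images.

You may want to type in 1.4 µm, but that product only tells you where to begin looking. A pellicle is built differently from an axoneme and need not swell with it. In a relative, Trypanosoma brucei, the gel, cell length and round axonemes can all say about 4.7-fold while the corset microtubules stand 300 nm apart, an apparent factor of six. Whether your pellicle overshoots, undershoots or matches is something you must measure.

Take around ten flat pieces of surface close to the coverslip, and average the optical sections holding the strips. Compute Fourier transforms and, above all, search generously across the strips. Start at 0.8–2 times your estimate, here about 1.1–2.8 µm. Read off the strongest band's boundaries, remembering that period is one over frequency. Now rebuild the picture twice, once from that band and once without it. The strips should appear in the first and fade in the second.

Give the program the mean and range you found. When you publish, state the mean divided by 350 nm together with the fourfold gel expansion.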